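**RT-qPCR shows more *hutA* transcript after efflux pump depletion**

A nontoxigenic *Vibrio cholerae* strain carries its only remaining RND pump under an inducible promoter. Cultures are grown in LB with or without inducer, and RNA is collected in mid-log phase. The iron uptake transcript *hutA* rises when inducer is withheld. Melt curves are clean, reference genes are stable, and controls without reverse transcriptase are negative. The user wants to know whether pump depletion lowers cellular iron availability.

**Likely cause.** Loss of efflux activates the Cpx envelope stress response, apparently through retained vibriobactin. Because *hutA* is induced by CpxR as well as repressed by Fur, even flawless amplification cannot show which regulator moved it.

**Procedure.** The first two steps matter most.

1. Amplify *irgA*, *tonB1* and *vibF* from the same cDNA. For each gene, subtract the reference Ct from the target Ct to obtain ΔCt. With efficiencies near 100%, fold change is 2^(ΔCt with inducer − ΔCt without inducer). Iron shortage should raise these targets together.
2. Repeat the depletion in a *cpxR* deletion. Calculate the same fold changes against that strain's own induced culture.
3. Measure *cpxP* in all four conditions to see whether depletion activates Cpx.
4. Treat both strains with about 130 µM dipyridyl for an hour, with and without equimolar iron. Useful Fur targets should rise with chelation and fall back with iron. The deletion is needed here because chelation can itself activate Cpx.
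5. Compare growth in low-iron and supplemented medium, with and without *vibF*. If abolishing siderophore synthesis cures a defect, suspect toxicity from retained siderophore.

**Check to avoid relying on.** Adding iron and watching *hutA* fall settles nothing. Iron favors Fur repression, but it also switches off Cpx, just as removing siderophore synthesis does.

**Interpretation.** If the other Fur targets are flat and the *hutA* increase needs CpxR, record Cpx-dependent induction with no evidence of iron limitation in LB. If several targets rise without CpxR, record support for Fur derepression. If only *hutA* was measured, leave iron status undetermined.

**Scope.** The evidence for this behavior comes from one genetic background in mid-log LB, so run these controls in your own strain and medium. Flat Fur targets do not exclude local iron loss from respiratory proteins, which remains a proposed mechanism.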